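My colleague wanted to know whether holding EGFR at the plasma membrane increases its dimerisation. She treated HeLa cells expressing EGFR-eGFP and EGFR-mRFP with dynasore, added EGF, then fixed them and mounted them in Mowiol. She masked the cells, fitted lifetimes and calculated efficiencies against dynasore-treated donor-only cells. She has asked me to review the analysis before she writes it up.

First, mount cell-free and untransfected samples with dynasore or vehicle, and compare unmasked green and red images. Dynasore is fluorescent and can remain after fixation, permeabilisation, borohydride and rinsing, dispersing into Mowiol. That can drag eGFP from roughly 2.0 to 0.7 ns, resembling strong FRET. How often this happens is poorly documented. Her masks would hide the haze, and her reference cannot reliably correct it, since dimmer cells are affected more. She should also check acceptor anisotropy, where a rise alongside shortened lifetime suggests artefact. If drug emission dominates, she should report FRET as unmeasurable.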